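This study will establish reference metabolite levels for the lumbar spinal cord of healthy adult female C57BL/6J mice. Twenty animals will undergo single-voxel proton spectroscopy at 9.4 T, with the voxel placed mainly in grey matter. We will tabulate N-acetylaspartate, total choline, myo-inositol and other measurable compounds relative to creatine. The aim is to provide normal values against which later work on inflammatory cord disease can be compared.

The basis set will contain both glycine and myo-inositol from the outset. Including glycine improves cord fits, while omitting it risks inflating the myo-inositol reference value.

1. Spectra will be acquired at an echo time of 14 ms, at which both compounds can be fitted in healthy cord. Any 30 ms scans will serve only to support the glycine assignment, since glycine remains detectable there but myo-inositol is unreliable.
2. The fit will span 0.2 to 4.2 ppm to take in the myo-inositol resonance at 4.06 ppm.
3. Estimates with a fit standard deviation above 15% will be rejected, and the number rejected will be listed for each metabolite. This threshold and the fitting range are practical choices that have not been shown to outperform others.
4. Every spectrum will also be fitted without glycine, and the residuals near 3.56 ppm will be compared.
5. The correlation between the glycine and myo-inositol estimates will be taken from each fit. A strongly negative value will indicate poor separation, however flat the residual.
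6. The sum of the two will be recorded for every animal. Later disease work may need it, because myo-inositol fitting fails in most mice at peak experimental autoimmune encephalomyelitis.

Why does leaving out glycine distort a cord measurement when it does little harm in hippocampus? The glycine singlet overlaps the myo-inositol multiplet in both places, but the amounts differ. In healthy hippocampus, myo-inositol is the larger of the two. In lumbar cord, fitted glycine relative to creatine is roughly fourfold its brain level, and a model without it can absorb that signal into myo-inositol.

We will publish separate reference values, specific to this strain, sex, voxel and field, if adding glycine improves the fit and both estimates are reliable and separable. Failing that, we will publish a single value for glycine plus myo-inositol.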